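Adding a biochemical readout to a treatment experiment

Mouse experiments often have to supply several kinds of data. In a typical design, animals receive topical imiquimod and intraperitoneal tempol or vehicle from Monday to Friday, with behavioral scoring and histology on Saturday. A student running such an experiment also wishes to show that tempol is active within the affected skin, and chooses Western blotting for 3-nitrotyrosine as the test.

The blot needs its own cohort, euthanized on Friday about half an hour after the final dose. Hold that interval constant for every tempol and vehicle animal, and freeze the skin without delay. Sharing Saturday's tissue would be economical, but the readouts follow different clocks. Histological benefit can still be seen the next day, whereas the drop in nitrotyrosine appears within 30 minutes and has vanished by 24 hours. An unchanged Saturday blot therefore cannot show that treatment failed. Exactly how long suppression lasts is unknown, so test any longer interval before relying on it.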